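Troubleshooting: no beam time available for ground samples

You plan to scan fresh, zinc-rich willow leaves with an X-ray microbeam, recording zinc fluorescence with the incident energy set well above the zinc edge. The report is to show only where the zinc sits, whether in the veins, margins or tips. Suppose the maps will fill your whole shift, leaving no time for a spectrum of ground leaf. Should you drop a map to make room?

Your report asks only for the location of the zinc. A bulk spectrum matters when you want to name the dominant ligand of a whole leaf, because hotspots and ground tissue can suggest different ligands even when the microbeam points resemble one another. Fluorescence excited well above the edge, however, tracks zinc whatever it is bound to, so the maps already answer your question. Subtract the background, allow for thickness when comparing veins with the blade, and plot the zinc counts. Keep all the maps and skip the ground sample.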